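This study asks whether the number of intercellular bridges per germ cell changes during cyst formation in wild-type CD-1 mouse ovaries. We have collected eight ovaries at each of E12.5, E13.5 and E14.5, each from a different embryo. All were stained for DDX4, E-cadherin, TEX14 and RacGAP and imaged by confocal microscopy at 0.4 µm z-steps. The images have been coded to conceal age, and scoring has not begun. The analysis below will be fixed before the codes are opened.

The sampled ages span the period in which TEX14 accumulates on existing bridges. It labels roughly half at E12.5 and about 90% at E14.5, so requiring it, alone or with RacGAP, could nearly double the apparent abundance without any change in connectivity. RacGAP will therefore define a bridge.

With TEX14 hidden, scorers will mark every RacGAP ring or side-view bar joining two germ cells. They will check each against the membrane outline in three dimensions, because midbodies and remnants also stain. They will then reveal TEX14 and grade it as absent, partial or complete, treating partial labeling as positive.

Each ovary will yield bridges (B), TEX14-positive bridges (T) and germ cells (N) from one volume. The primary outcome, compared across ages, will be B/N. Maturity will be reported separately as T/B and measured at every age, since the expected fractions rest on limited evidence. If more than a few TEX14 rings lack RacGAP, we will recheck the staining. We will not claim that every RacGAP-only ring is open or will persist.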